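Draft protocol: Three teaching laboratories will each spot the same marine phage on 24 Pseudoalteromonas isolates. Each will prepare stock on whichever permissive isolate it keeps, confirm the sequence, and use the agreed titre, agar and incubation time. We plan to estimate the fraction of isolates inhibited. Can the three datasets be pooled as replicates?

Comments: The assay is tightly specified, but the growth before it is left open. Biological material can retain the effects of that earlier period. Predatory bugs offered the same poor prey eat far fewer if they have recently had rich meals, probably because they draw on reserves.

Here the uncontrolled past is the producing isolate. Pooling could average distinct ranges into one that describes no stock, with the spread blamed on student technique.

In temperate Vibrio anguillarum phages, the propagation host can alter spot-test range severalfold despite identical genomes, CsCl purification and matching restriction-modification annotations. For your phage this is only a suspicion, so check before pooling.

1. Grow one plaque-purified phage on each proposed host.
2. Spot the stocks together at equal titre in triplicate.
3. Calculate Dice similarity, 2c/(a+b), where a and b count the isolates each stock inhibits and c counts those shared.
4. If stocks disagree more than repeats do, report them separately and pool only data sharing a propagation host.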